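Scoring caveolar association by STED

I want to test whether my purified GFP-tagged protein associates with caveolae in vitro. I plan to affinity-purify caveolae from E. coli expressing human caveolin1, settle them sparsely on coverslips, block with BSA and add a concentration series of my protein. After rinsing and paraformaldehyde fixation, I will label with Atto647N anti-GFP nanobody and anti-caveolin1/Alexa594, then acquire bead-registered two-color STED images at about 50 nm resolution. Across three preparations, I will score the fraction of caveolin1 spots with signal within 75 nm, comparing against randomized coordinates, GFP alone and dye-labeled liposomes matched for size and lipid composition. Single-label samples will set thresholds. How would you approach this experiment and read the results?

A convincing overlap could arise without binding if the detection reagent stuck to the vesicles. Atto647N is hydrophobic and can associate with membranes, which makes this a reasonable concern. However, caveolae incubated with GFP alone receive the same nanobody and would reveal that background. Sparse deposition and randomized coordinates address chance proximity, while single-label samples expose bleed-through. The matched liposomes test whether lipid composition and curvature suffice for binding.

The geometry also seems suitable. Caveolin1 vesicles bud from the bacterial inner membrane into the cytoplasm, so their outer surface corresponds to the face a cytosolic partner would meet. They are roughly 50 nm across, and a 75 nm radius reasonably accommodates the vesicle, the antibodies and residual registration error. This supports association with a particle, although it cannot demonstrate molecular contact with caveolin1.

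Some losses would be harder to see. Bound protein could mask the caveolin1 epitope and remove the most heavily occupied vesicles from the count. With roughly 150 caveolins per vesicle, complete masking is unlikely, and it would show as falling spot density across the concentration series. Rinsing before fixation could remove a rapidly dissociating partner, but that would weaken a negative result without creating a positive one.

The main limitation is the material itself. Bacterial caveolae lack cavins, cholesterol and mammalian caveolin phosphorylation, and their lipids differ from those of the plasma membrane. A protein needing any of these could score negative with every control behaving properly. That limits the scope of the conclusion, but leaves the stated in vitro test useful.

I would go ahead as planned, and I am fairly confident in the design. A concentration-dependent signal above randomized coordinates, GFP alone and liposomes would support preferential association with caveolin1 vesicles. Similar binding to liposomes would suggest general membrane affinity. An absent signal would mean only that no rinse-resistant binding was detected in this minimal system, leaving association with native caveolae open.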